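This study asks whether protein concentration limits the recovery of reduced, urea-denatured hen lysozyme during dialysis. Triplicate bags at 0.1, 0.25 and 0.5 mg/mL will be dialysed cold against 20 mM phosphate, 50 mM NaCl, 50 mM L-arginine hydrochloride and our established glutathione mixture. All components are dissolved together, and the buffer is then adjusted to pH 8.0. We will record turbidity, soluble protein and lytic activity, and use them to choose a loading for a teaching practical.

The buffer will be prepared as written, and pH will be treated as fixed. Adjusting pH last is a concern when arginine is supplied as the free base. That form drives dilute phosphate to about pH 10–10.5, and titrating it down can take away alkalinity that was helping to keep the protein from aggregating. Our reagent is the hydrochloride, which produces no such rise. The final adjustment therefore removes no alkaline benefit, and an untitrated arm is unnecessary. We will confirm pH 8.0 at the dialysis temperature as usual.

The primary outcome will be total activity recovered per milligram loaded, expressed relative to native lysozyme in the same assay buffer. Each bag's final volume will be measured so that swelling is not mistaken for loss. Turbidity at 340 nm before centrifugation and protein in the supernatant will be secondary outcomes, since dissolved material may be inactive.

We will plot every bag against loading and report means and standard deviations. The practical will use the loading with the best fractional recovery that also supplies enough activity for the students' assays.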